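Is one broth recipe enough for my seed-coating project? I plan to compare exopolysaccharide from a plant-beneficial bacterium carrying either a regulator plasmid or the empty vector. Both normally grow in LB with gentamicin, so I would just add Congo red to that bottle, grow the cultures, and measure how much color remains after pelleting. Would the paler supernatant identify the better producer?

Not safely, because gentamicin precipitates Congo red in liquid LB. The solid dye spins down with the bacteria, making the supernatant paler without having bound any polysaccharide. This comes from hands-on work with Pseudomonas aeruginosa rather than controlled testing, but your broth would contain the same ingredients, so assume that it applies to your organism too.

Make two bottles. Use LB with gentamicin for everyday propagation of the plasmids, and use Congo red LB without gentamicin for the regulator strain, the empty-vector strain and the uninoculated reference.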